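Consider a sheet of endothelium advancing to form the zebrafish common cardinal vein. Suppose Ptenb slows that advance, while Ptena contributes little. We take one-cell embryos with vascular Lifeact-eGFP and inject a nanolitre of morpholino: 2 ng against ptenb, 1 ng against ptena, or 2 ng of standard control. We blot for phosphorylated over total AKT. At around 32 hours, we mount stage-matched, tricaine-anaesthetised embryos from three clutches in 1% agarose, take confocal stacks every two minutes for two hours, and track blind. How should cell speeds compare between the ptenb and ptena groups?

Tracking reports the displacement of Lifeact-labelled cells, which combines their own crawling with any movement of the tissue beneath them. If Ptenb restrains the advance, depleting it should raise PIP3 and release that restraint, whereas depleting Ptena should do little. The blot can support a loss of PTEN activity, but whole-embryo AKT phosphorylation mostly reflects other tissues and could rise in both groups without predicting endothelial speed.

Could the ptenb morpholino change speed even if Ptenb had no role? The standard control does not reproduce sequence-specific toxicity, and p53 activation, oedema or weak circulation could all disturb this vein. However, 2 ng is a modest dose, stage matching removes much of any developmental delay, and sick embryos generally show slower, disordered migration. Toxicity would therefore be more likely to hide an acceleration than to create one. Cancelling the effect would probably take enough illness to show in morphology or heartbeat, and there is no particular reason to expect that here.

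Drift or yolk movement could also add apparent speed, but mounting and anaesthesia are shared, so neither should favour one group over two hours. Without a Ptenb effect, all three groups should move similarly, or the ptenb group slightly more slowly.

On the stated premise, cells should move faster in the ptenb group than in the ptena group, with ptena embryos close to the standard controls. The size of the difference cannot be predicted from the information given.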